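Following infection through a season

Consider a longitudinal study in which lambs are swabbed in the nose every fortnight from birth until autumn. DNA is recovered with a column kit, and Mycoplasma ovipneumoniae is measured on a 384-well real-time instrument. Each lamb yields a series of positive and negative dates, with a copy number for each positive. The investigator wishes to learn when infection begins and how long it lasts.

Most investigators would load each eluate undiluted and read the first positive as onset and later negatives as clearance. Yet purified nasal DNA can still block amplification. A swab heavy with mucus may make a shedding lamb appear to have recovered. When dilution removes more than 3.3 cycles of delay, it more than repays a tenfold sacrifice of template, and detections can rise severalfold.

The first decision is where to sample. The nasopharynx supplies more target with less background DNA and inhibition, whereas a nasal series may miss most carriers even with dilution and describes only detectable shedding. A long swab is guided ventromedially along one nasal passage, with the distance to the inner corner of the eye marking its depth.

Next, total DNA is measured. A concentration near 10 ng/µl in the final reaction, or 200 ng in 20 µl, warrants suspicion, although neither this threshold nor DNA's causal role is established.

The essential laboratory step is to give every sample from every date two wells, one neat and one diluted tenfold. Specific product in either counts, with melt confirmation for dye chemistry.

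The difference ΔCq = Cq(diluted) − Cq(neat) should equal the absolute standard-curve slope, approximately 3.3. Markedly lower values identify inhibited extracts. Their copy numbers are taken as ten times the diluted estimate, provided a second dilution or spiked control shows no residual inhibition. Because the worst extracts give no neat Cq, the working dilution is chosen by comparing the numbers positive exclusively in each well.

Finally, a selection that includes negative dates is examined by conventional 16S or nested rpoB PCR. Sequencing is required because related species also yield bands.

Evidence for the size of the benefit is narrow, and master mixes differ. A laboratory that finds normal shifts and no rescued samples should work with neat extract.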